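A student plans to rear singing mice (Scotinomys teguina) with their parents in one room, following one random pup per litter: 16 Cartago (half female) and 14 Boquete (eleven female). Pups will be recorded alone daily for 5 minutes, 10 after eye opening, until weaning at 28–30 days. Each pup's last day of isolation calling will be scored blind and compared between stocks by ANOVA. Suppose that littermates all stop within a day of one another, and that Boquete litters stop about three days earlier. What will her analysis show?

I first wonder what differs between the samples besides stock, and sex stands out: Boquete is 79% female and Cartago 50%. A sex effect would enter the comparison multiplied by that 29-point gap, so females would have to stop about ten days earlier than males to produce three days. But littermates, which will often include both sexes, stop within a day of one another. That limits the bias to roughly 0.3 day.

I also ask whether doubling the recording time at eye opening cancels between stocks. Longer sessions catch rare calls more readily, so different eye-opening ages could matter if calling ended just then. However, both stocks follow the same rule, and this could only affect the few sessions between their switches. I see little reason for it to create or erase a three-day difference.

With one pup per litter, each observation represents its litter well. If the standard deviation among litters is roughly two days, the standard error of the difference is about 0.7 day, giving F(1,28) near 17. The spread would have to reach about four days to lose significance.

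I expect her ANOVA to show that Boquete pups stop calling significantly earlier, by about three days, reflecting a real difference between these stocks that adjusting for sex would barely change.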